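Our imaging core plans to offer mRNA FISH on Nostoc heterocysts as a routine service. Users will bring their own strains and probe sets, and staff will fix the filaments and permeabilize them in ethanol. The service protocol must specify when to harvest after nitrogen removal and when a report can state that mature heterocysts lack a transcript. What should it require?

1. Require a pilot for each strain, transcript and preparation, sampling one culture near 16, 24 and 48 hours. A single harvest can mislead. In Anabaena PCC 7120, heterocyst cox2 signal lasts to about 20 hours, disappears at 24, presumably through exclusion of probes by the envelope, and returns at 48. Nostoc needs its own timetable.

2. Continue past blanks, adding harvests as needed to locate any recovery.

3. Standardize the 70% ethanol step after formaldehyde fixation so that samples are comparable: one hour at room temperature, 3–5 hours at 4°C, then one hour at room temperature.

4. Identify mature cells by low chlorophyll fluorescence plus a thick envelope, so that late positives are not automatically filed as proheterocysts.

5. Include target, ribosomal RNA and no-probe slides. Ribosomal labeling confined to vegetative cells makes a harvest uninformative about heterocysts.

6. Report loss of expression only after demonstrating probe access and obtaining RT-qPCR confirmation. Book each user's main run at a time when mature heterocysts took up probe in the pilot.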